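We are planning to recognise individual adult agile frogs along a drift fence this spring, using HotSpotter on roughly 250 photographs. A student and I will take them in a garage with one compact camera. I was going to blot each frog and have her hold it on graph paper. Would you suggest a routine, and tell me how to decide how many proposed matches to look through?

Replace the blotting and graph paper with a plain tray of clean, shallow water. Ask your student to grip the ankles gently, immerse the frog briefly with its back facing you, and bring the hind legs back identically each time. I would shade the tray and shoot straight down without flash.

This makes the correct frog the first proposal on almost every search, whereas dry handling leaves it lower about 5–20% of the time. The grip matters because it keeps leg patterns comparable, and unheld swimmers miss about one time in five. The water's benefit comes, in all likelihood, from losing distracting skin shadows, although a backdrop like your graph paper might be a large part of what goes wrong with dry shots.

To set your list length, search verified recaptures against about 250 images, with exactly one true partner each. Count the partners ranked worse than k, divide by the pairs searched and multiply by 100. Do that for k = 1, 10 and 20. Take the submerged pictures from day one, and inspect the shortest list that gives a tolerable percentage of misses.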